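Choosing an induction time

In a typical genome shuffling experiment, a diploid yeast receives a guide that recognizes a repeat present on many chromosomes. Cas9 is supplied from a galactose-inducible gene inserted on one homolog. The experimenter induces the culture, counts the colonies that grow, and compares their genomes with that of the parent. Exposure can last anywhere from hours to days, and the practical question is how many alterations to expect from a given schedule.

The nuclease gene is heterozygous, which makes it vulnerable to the damage it causes. Cutting at repeats raises loss of heterozygosity and aneuploidy by orders of magnitude, and both can eliminate CAS9. Under sustained induction most survivors lack the gene. They probably acquired a few alterations, lost the nuclease, and then grew without further cutting. It is therefore wrong both to scale yield with time and to dismiss these survivors as untouched.

Plan on approximately three alterations per clone, excluding aneuploidy, whether exposure lasts hours or days. What changes is survival, which is around three quarters for a short pulse and nearer a thousandth for continuous induction.

Accordingly, apply galactose for two to four hours and then supply glucose. If continuous exposure is unavoidable, plate about a thousandfold more cells, test survivors for CAS9, and retain those without it. Count the selected event that removed it separately. Remove the guide plasmid before analysis, because expression leaks on glucose.

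Support for these values is slender, so verify them by sequencing a small batch. They do not apply to haploids, and extra CAS9 copies could alter the outcome.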